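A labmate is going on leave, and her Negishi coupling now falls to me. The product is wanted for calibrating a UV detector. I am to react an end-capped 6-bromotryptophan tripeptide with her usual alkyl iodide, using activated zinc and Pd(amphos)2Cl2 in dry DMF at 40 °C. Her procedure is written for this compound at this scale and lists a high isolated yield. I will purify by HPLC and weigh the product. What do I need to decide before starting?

Solvent is the one choice that gives me pause with bromotryptophan peptides. End-capped 7-bromo pentapeptides dissolve poorly in neat DMF and often give little product. For the methionine-free ones, anhydrous DMSO dissolves the peptide and improves coupling, and I would use it from the outset.

My substrate, though, is a 6-bromo tripeptide, which couples well in neat DMF. Her procedure also covers this exact peptide, iodide and scale, and its figure is isolated product, so debromination cannot be inflating it. It makes no difference whether DMSO helps the pentapeptides by dissolving them or by changing the zinc or palladium chemistry. This reaction already makes its product efficiently in DMF, and there is no shortfall to repair.

That leaves only the ordinary work. I will redry the zinc, degas the peptide solution, combine the reagents under argon and stir at 40 °C for the stated time. Then I will centrifuge, purify and characterize as usual. I am running the full batch in dry DMF, exactly as she wrote it.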